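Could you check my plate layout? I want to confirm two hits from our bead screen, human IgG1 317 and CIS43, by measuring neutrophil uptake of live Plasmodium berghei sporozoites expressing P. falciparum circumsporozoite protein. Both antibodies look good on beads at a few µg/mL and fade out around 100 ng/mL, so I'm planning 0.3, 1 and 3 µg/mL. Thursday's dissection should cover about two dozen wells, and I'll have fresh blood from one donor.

Move your starting dose down to 5 ng/mL. Both antibodies drive strong sporozoite uptake there, even though beads need far more, so your layout could miss the entire rising part of the curve. Spin the neutrophils together with the antibody-coated parasites, without washing first. Pair each hit with its Fc-silent N297G version, and call it confirmed when uptake clearly exceeds that control. The best dose is still unknown, so spend Thursday confirming at 5 ng/mL, then run fivefold dilutions from 125 to 0.04 ng/mL, plus 1 µg/mL.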